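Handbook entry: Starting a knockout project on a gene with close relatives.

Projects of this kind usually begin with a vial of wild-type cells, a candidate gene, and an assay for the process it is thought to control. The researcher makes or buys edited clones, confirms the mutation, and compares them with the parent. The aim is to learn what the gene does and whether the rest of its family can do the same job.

Confirm which family members your own cells express before ordering guides or interpreting existing clones. Wild-type HAP1, for example, can lack FASTKD2, although this is not seen in every laboratory.

1. Run RT-PCR and immunoblots for the target and all paralogs beside positive-control cells. For mitochondrial proteins, add enriched mitochondria and a mitochondrial loading control. This step matters most, because extra clones and rescue inherit any existing gap.

2. If the target is undetectable, choose an expressing line or compare added gene with empty vector. Deleting a silent gene makes it look unimportant.

3. If a paralog is undetectable, record that and confine compensation claims to expressed members, since your knockout will lack two. Restore it in parent and knockout. A milder knockout effect suggests compensation.

4. Reblot the family and associated machinery after editing and rescue. Other proteins may rise or fall, and rescue should reset them.

5. For RNA phenotypes, compare each precursor and mature transcript in single and double knockouts, since relatives may cooperate or conflict.

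6. Assay translation, because low mRNA need not reduce protein synthesis.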